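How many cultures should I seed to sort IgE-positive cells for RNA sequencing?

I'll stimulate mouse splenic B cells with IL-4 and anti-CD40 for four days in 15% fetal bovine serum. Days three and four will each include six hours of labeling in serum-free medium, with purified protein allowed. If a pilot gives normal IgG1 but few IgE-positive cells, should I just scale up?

Best answer: Scaling from that pilot would build an avoidable loss into your yield estimate. Serum provides glucocorticoid activity, and two 6-hour gaps reduce IgE switching in these cells while IgG1 looks fine.

B-27 restores IgE fully. When protein is forbidden, use 100 ng/mL corticosterone or dexamethasone instead, remembering that dexamethasone shifts IgE-positive cells' gene expression toward that of antibody-secreting cells. Since your labeling allows protein, include 2% B-27 with both stimuli during each gap, treat every sequencing sample alike, and size the sort from supplemented cultures.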